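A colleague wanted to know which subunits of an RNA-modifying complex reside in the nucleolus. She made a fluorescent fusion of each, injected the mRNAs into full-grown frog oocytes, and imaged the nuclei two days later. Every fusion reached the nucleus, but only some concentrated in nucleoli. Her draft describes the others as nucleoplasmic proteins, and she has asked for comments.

Such images arise when new protein meets nucleoli that were built long before the injection. A true resident can fail to accumulate, probably because its binding sites are filled and exchange slowly. Even partners differ: Gar1 and Nhp2 concentrate in oocyte nucleoli, whereas dyskerin and Nop10 do not detectably. Dyskerin does accumulate in embryos, though evidence for other core subunits is lacking. Before calling any subunit nucleoplasmic, she should inject 100–500 pg of its mRNA into one- or two-cell embryos and image after gastrulation, with fibrillarin as a positive control.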